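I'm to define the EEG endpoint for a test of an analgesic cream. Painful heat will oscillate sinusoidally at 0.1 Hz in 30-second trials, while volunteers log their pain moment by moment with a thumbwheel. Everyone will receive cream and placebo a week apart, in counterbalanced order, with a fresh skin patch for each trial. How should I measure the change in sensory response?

Colleagues will ask about habituation, but fresh skin and counterbalancing should keep it from favouring either treatment.

What catches my attention is that reporting rises and falls along with the thing reported. When contributions arrive together, a pooled reading assigns them all to the one we had in mind. Silicone pollutant samplers read high in tissue because they also take up contaminated fat, and since uptake varies among organs, even comparisons are skewed.

A harmonic sum could carry thumbwheel activity along with the heat response, overstating it. Nor can I assume that the excess cancels. If the cream changes how much people move the wheel, I could count that as sensory suppression.

As far as the modest evidence goes, rating feeds the harmonics with slow sound and may do so with painful heat, which gives a strong fundamental either way. My endpoint will be the cream-minus-placebo difference at the fundamental only. I'll remove repeating transients identically throughout, then calculate log power around Cz at 0.1 Hz, less the mean of the bins 0.033 Hz to either side. Both visits will include runs without rating, and any harmonic I add must persist in those runs and be estimated from them.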